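A nylon loop lying flat around a rat's eye looks like a harmless sham for glaucoma surgery. Over weeks, however, it can raise eye pressure, probably by tightening, and so shrink the apparent effect of the real operation.

Bare steel looks equally harmless as the control for an antiviral coating. During prolonged wet contact, though, it can deplete recoverable virus by itself, making a good coating seem useless. Each control does some of the treatment's work.

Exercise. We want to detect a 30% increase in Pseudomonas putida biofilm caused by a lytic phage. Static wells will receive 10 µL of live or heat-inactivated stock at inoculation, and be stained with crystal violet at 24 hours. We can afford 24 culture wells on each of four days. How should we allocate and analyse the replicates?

Solution. The design assumes that its comparison treatment does nothing. An active comparator shifts every replicate alike, so repetition cannot remove the error. If heated stock behaves like the loop or the steel, a true 30% increase could vanish.

Heat-inactivated stock can indeed raise biofilm in Shewanella, concealing stimulation and overstating removal. The effect is unexplained and inconsistent between laboratories, so check for it in this host.

Each day, assign eight wells to live stock, eight to identically diluted heated stock, and eight to 10 µL of plain medium. Divide each stock's blank-corrected mean by that day's medium mean. Report the two effects separately, with the four days as independent replicates.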